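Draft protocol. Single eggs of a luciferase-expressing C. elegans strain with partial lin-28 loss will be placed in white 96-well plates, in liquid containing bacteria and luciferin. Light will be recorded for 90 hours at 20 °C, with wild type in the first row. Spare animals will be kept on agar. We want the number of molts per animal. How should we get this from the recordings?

Comments. The count will rest on a side effect of molting, the pause in feeding. Any tally based on a normal side effect can lose the occasions when the process misfires.

With partial lin-28 loss, you may see a steep rise where the fourth dip should be. A dip counter would report early exit from molting, and a reader might add that the worms had burst.

Such a rise can instead mark failed shedding of the pharyngeal cuticle. The extra light is unexplained, and the anatomical evidence comes from lin-28; lin-46 double mutants, so confirm it in yours.

1. Number molts by their order in each trace, flagging rises that replace dips.
2. Stop one run after the rises. Recover flagged animals, and any of the same genotype with normal traces, noting each well. Leave the agar spares aside, because the defect can be confined to liquid.
3. Examine both head and vulva by DIC. Cuticle attached through the mouth plug indicates failed shedding, and vulval extrusion indicates bursting.
4. Report completed and attempted molts separately, counting each confirmed shedding failure as an attempt.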